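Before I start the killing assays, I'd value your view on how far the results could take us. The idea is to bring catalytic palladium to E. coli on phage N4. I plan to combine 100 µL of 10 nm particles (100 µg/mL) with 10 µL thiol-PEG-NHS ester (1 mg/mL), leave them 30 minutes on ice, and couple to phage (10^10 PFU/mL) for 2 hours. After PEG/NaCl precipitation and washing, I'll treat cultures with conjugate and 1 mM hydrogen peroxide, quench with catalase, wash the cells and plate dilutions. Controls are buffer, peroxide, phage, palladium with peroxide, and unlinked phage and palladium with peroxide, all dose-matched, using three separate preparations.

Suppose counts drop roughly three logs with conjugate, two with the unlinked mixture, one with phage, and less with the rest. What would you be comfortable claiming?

My first thought is that leftover phage could keep killing on the plates and exaggerate the drop. But you wash the cells, and the unlinked mixture carries the same phage dose, so that is unlikely to explain the gap. Catalase likewise stops peroxide exposure equally across groups. The unlinked mixture is your key comparison because it holds the active ingredients constant, and a tenfold difference is well beyond ordinary plating error. Counts alone won't identify the chemistry responsible, though.

If the gap holds across all three preparations, I'd comfortably claim that, with peroxide present, coupling palladium to N4 reduces viable E. coli roughly a thousandfold, about tenfold more than the same components unlinked.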